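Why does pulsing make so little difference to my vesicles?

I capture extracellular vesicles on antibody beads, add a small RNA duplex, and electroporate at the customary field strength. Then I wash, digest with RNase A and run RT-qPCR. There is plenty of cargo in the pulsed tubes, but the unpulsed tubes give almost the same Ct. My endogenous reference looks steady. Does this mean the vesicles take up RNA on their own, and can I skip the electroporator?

Best answer: Keep the electroporator. You are probably measuring duplex stuck to the beads, where it partly withstands your cleanup. Your comparison amounts to (loaded + background)/background, which approaches one whenever background dominates, even if loading works. Piling on RNase does little, and repeated washing throws away vesicles.

**Give the beads poly(A) carrier RNA before they see any cargo.** Take up the washed beads in about half your final buffer volume, bring poly(A) to 25 µg/mL, and wait 5 minutes at room temperature. Without removing it, top up the buffer and add duplex to 10 ng/µL. Carrier is fine with stem-loop TaqMan detection, but check any kit that uses poly(A) tailing.

Next, revisit the field. Run 0, 1 and 3 kV/cm, as 3 is likely to load more. Multiply field by gap to set the voltage, so 3 kV/cm means 600 V across 0.2 cm. Keep pulses short and try plain buffer first for arcing.

Move each sample straight into 5 mM EDTA and leave it on ice for 45 minutes. Do one magnetic wash with 200 µg/mL RNase A in Tris-EDTA, then rotate for 20 minutes at room temperature in a fresh portion. You can cut background further by freezing in that solution at −20 °C for three days, but expect to lose about half your U6 if that is your reference. Try it on a split sample first.

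After RT-qPCR, raise each assay's per-cycle amplification factor to its unpulsed-minus-pulsed Ct difference. Divide the cargo result by the reference result, pairing only tubes blocked and stored alike.

The recipe has a narrow evidence base, so look for a weaker unpulsed signal after blocking and enrichment that climbs with field. Run vesicle-free beads with a spike-in for normalisation, though they will exaggerate sticking. Also use detergent plus nuclease to distinguish enclosed RNA from resistant aggregates.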